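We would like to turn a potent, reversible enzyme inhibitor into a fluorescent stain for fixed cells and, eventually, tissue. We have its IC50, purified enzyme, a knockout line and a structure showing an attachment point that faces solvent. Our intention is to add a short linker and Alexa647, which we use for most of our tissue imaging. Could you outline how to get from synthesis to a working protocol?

Your most consequential decision comes before synthesis. On a molecule this small, the dye helps determine affinity wherever the linker points. A poor choice can cost a hundredfold in potency relative to a good one, which outweighs a cleaner background.

1. Begin with Alexa488. Sulfonated rhodamines are a reasonable first choice, although the evidence comes from a narrow set of BACE1 probes. Make the Alexa647 version too if you can afford both.

2. Measure each conjugate and the parent in a single assay, using probe-only wells to detect optical interference. Verify binding by an independent method.

3. Calculate the expected bound fraction as c/(c + Kd), with c the free probe concentration. Reaching 90% takes nine times Kd, and washing lowers it further.

4. Apply 100 to 300 nM to fixed and unfixed cells for 15 minutes at room temperature, permeabilizing for intracellular targets. Success without fixation does not predict success with it. If fixed cells alone fail, label first and fix afterward.

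5. Require loss of signal in your knockout and after blocking with about 2 µM parent compound. Repeat the validation in tissue.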